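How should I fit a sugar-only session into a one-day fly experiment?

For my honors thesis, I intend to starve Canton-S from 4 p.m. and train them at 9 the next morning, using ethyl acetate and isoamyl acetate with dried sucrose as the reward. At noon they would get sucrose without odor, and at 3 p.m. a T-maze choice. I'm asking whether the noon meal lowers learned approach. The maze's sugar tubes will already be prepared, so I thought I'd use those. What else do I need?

Best answer: You need agar vials for the noon meal. Hungry Canton-S given sucrose in T-maze training tubes keep their learned approach. Given it in a housing-type agar vial, they lose part or occasionally all of that approach. Your present plan would miss the effect your thesis is about.

1. Keep the 17-hour starvation, which falls within the recommended 16–20 hours. Work at 23°C and 60% humidity.

2. Beforehand, put 3 ml of 1% agar in each 25 ml vial. Line half with filter paper coated in dried sucrose and half with plain paper. Neither arabinose nor ordinary fly food will substitute.

3. Store these vials away from your odor bottles, and add no scent. A novel odor during the meal prevents the drop.

4. Train in the maze at 9. For each replicate, reward ethyl acetate in one group and isoamyl acetate in another. Rest the flies on sugar-free agar.

5. Three hours after training, tip the sucrose and control groups into their lined vials at the same time. After five minutes, move them back to sugar-free agar.

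6. Test six hours after training. Subtract the number choosing the unrewarded odor from the number choosing the rewarded one, and divide by the total.

7. Average the two oppositely trained groups to get one replicate, and collect about ten replicates per condition.

The plain-paper flies should show a clear preference and the sucrose flies a smaller one. If they look alike, check that the flies were starved, that they ate, and that no odor reached the vials.

In your write-up, call the drop reduced memory expression. A learned neural response is still detectable an hour after such a meal, so erasure would be the wrong word. Use the maze at 9 and 3, and the vials at noon.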